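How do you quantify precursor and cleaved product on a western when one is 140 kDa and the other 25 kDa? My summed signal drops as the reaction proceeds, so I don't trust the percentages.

Don't sum the two bands, because they rarely give equal signal per molecule. A falling total most often means the 25 kDa product is passing through or washing off the membrane, although it could also be degraded or lost during sample handling.

The simplest fix is to quantify precursor loss against time zero on the same blot, taking the fraction processed as one minus the fraction remaining. Include an incubation without protease, or with an uncleavable substrate, to correct for nonspecific loss. Use a dilution series to confirm linearity, preferably with fluorescent detection. Don't correct for molecular weight if both species carry one copy of the epitope.

At low conversion, product appearance is more sensitive. Calibrate it against dilutions of a fully cleaved sample or purified fragment on the same gel.

To find the missing signal, run equal molar amounts of precursor and product with a second membrane behind the first. Product on the second sheet means it is passing through, so use a gradient gel, 0.2 µm PVDF and a shorter wet transfer, checking that the precursor still leaves the gel. If the calibrated total still falls, quench whole reactions directly in hot sample buffer and look for smaller fragments or material in the wells.

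If you'll do this often, a single fluorescent label read directly in the gel avoids transfer bias altogether.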